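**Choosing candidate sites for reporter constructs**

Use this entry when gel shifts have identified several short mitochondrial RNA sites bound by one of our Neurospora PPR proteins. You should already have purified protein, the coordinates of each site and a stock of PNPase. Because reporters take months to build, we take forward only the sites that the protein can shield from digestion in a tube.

1. End each RNA 0–1 nt after its site, with a 3′ hydroxyl. Even about 8 nt of tail may let PNPase digest through bound sites, eliminating good candidates.
2. Bind, digest and score full-length RNA against a protein-only lane, because no shorter product is expected.
3. Shortlist sites showing dose-dependent survival, provided BSA and nonbinding-RNA controls are degraded. This establishes specificity.
4. Check one tailed version alongside, since evidence is limited and labs disagree.
5. Map boundaries separately with tailed RNA and Dis3, because flush ends cannot reveal them.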